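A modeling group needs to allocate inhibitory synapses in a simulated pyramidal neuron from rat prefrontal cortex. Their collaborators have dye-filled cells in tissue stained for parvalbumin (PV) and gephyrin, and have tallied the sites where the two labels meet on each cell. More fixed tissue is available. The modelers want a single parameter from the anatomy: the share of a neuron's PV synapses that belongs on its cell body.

Suppose the true somatic share is p. A synapse reaches the tally with probability a on the cell body and b on a dendrite, so the measured share is

q = ap/[ap + b(1 − p)].

Whenever a is smaller than b, the model receives too few somatic synapses. In mouse sensory cortex, gephyrin reveals about nine in ten dendritic PV synapses but only around two thirds to four fifths of somatic ones. That evidence is limited, and rat prefrontal cortex needs its own check.

Solving for p gives

p = (q/a)/[q/a + (1 − q)/b].

Thus both probabilities are needed, and one pooled detection rate would cancel without correcting anything.

To obtain the inputs, stain fresh sections and count PV boutons that touch the fill, carry VGAT, and face surface GABA-A receptor α1, with no gephyrin requirement. Consider γ2 if subunit composition varies. Remove the coincidences expected from a shifted receptor image before calculating q. Finally, identify some somatic and dendritic PV synapses by correlative electron microscopy. The fractions that your receptor rule recovers are a and b.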